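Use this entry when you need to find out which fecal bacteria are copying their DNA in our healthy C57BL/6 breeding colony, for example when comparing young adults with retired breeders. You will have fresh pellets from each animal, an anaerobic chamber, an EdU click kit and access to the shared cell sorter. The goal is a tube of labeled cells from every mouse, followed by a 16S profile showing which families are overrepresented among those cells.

The medium decides whether this works. Never use diluted fecal supernatant by itself, however natural it seems, because it produces essentially no labeled cells. Stay anaerobic through step 4.

1. Suspend fresh pellets 1:10 in PBS containing 1 mg/mL L-cysteine, which keeps the buffer reduced.
2. Centrifuge at 700 × g for one minute to remove debris, then at 6,000 × g for three minutes to pellet bacteria. Save the supernatant for the next step.
3. **Combine one part supernatant with one part autoclaved, reduced BHI containing hemin.** This gives enough labeled cells to sort, almost as many as broth alone.
4. Wash and resuspend the bacteria in reduced PBS, and dilute them 1:10 into the medium. Incubate for three hours at 37°C with 20 µM EdU, including tubes without EdU. Less time gives weaker labeling, extra EdU gains little, and an hour of pre-incubation has not been shown to help.
5. Fix in 40% ethanol, click with 5 µM far-red fluorescent azide, wash, and add SYBR Green to count all cells. Click the controls too, because they define the background.
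6. Calculate labeled fraction = (positive events − clicked no-EdU background) ÷ all DNA-stained cells, using equal cell totals for sample and control. Repeat this for every cohort, because the value varies.
7. Reserve the sorter for a time equal to target cells ÷ (labeled fraction × event rate × recovery), so that the session is long enough.
8. Sort, then sequence the positives, starting community, whole incubated community and sheath fluid. The last of these reveals contaminants from the instrument.
9. Measure enrichment against the incubated community, since you should expect it to have lost taxa and changed in composition.

Certain human Bacteroides and Akkermansia isolates, among many others, grow in culture without labeling. Record enriched families as replicating in this medium, and mark absent ones as undetermined unless you have confirmed that they can label.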